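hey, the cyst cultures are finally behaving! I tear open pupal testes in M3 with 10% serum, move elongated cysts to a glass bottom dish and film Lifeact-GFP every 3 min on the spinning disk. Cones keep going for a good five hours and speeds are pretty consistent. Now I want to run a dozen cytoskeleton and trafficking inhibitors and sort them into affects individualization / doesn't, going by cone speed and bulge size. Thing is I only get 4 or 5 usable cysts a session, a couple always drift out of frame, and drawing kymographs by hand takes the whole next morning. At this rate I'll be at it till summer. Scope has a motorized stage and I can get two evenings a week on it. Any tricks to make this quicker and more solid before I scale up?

Before scaling up, rename your "doesn't" bin "no effect on speed or bulge size". Cones can move together in a large bulge without enclosing spermatids or clearing their cytoplasm, so movies could miss even complete failure.

Use the motorized stage to film many cysts in parallel. A 3 minute interval should fit 15 to 20 positions with short stacks, and 5 minutes is plenty for cone speed.

- Pool cysts from 10 to 15 pupae in a multiwell glass bottom chamber. Transfer with a wide, BSA-coated tip to limit damage.
- For drift, settle cysts on poly-L-lysine or concanavalin A before adding serum, and check that speeds hold. If coating upsets them, use a 20x objective for a wider field.
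- Film an hour of baseline, then gently add drug, so each cyst is its own control. Include a matched DMSO well nightly, ideally at 0.1%, and validate with latrunculin first.
- Trace each cyst once on a time projection, then let a Fiji macro make the kymographs and measure bulge width from straightened images.

Two drugs plus vehicle per evening, at about five cysts each, gets you a first pass in three weeks. Repeat hits on two more evenings with several doses.

Set your hit threshold beforehand from the DMSO variation, and finish with propidium iodide so dying cysts don't count as hits.

It's unclear how often movies miss a drug effect, so fix cysts after filming. For any drug you want to call negative, confirm it worked, then compare with DMSO by electron microscopy, sectioning where the cones passed during treatment. Score membrane enclosure and cytoplasm removal separately, since enclosed tails can retain cytoplasm. Five cysts can only exclude large effects.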